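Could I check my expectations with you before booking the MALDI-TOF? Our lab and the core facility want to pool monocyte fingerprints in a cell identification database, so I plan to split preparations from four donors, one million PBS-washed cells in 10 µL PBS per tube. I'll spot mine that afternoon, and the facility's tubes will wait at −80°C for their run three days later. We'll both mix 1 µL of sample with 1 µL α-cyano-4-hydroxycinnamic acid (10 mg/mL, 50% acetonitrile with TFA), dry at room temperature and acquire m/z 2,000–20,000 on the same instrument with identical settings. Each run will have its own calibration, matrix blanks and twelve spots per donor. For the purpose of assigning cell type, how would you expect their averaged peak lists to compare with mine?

The instrument, matrix, settings and donors are shared, so the main difference is that the facility's cells get frozen. Without cryoprotectant, many will rupture on thawing. Would that alter the fingerprint? It would have to remove or substantially degrade the proteins you detect. But the cells are washed before freezing, so whatever leaks out stays in the same 10 µL and still reaches the target. Your fresh cells also break open as soon as they meet acetonitrile and TFA. As for degradation, proteolysis is negligible over three days at −80°C, and such a small volume can be thawed, mixed and spotted within minutes.

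Both of you will therefore be sampling the same small, abundant proteins. Calibrating each run keeps the masses aligned, and averaging twelve spots smooths out much of the variation in crystallization.

I'd expect closely matching peak lists, with the same major peaks and modest differences in relative intensity and in weak peaks near the threshold. Both sets should identify as monocytes and be suitable for pooling.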